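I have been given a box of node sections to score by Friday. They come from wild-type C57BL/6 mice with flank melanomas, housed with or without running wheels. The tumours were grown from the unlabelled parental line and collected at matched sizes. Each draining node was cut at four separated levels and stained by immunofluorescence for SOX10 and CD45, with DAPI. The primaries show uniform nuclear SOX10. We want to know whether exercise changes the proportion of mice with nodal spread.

The usual approach is to count marker-positive, CD45-negative cells, and its weakness is that follicular dendritic cells also lack CD45. When an immunocompetent mouse carries a tdTomato tumour, those cells can hold the foreign protein, apparently in immune complexes, and make a metastasis-free node look positive. I would then need CD21/35 and IgD to find and exclude their networks.

These tumours are unlabelled, though. There is no reporter to deposit, and I am reading a mouse transcription factor inside the nucleus that contains it. Antigen held on a follicular cell's surface would not give that pattern. The existing stains will do.

I will have the slides coded and fix the positivity cutoff before looking. At all four levels, I will count intact CD45-negative cells with SOX10-positive nuclei and tumour morphology, passing over any nerves as always. The primaries are already matched for size, so I can call each mouse positive or negative and compare the two proportions directly.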